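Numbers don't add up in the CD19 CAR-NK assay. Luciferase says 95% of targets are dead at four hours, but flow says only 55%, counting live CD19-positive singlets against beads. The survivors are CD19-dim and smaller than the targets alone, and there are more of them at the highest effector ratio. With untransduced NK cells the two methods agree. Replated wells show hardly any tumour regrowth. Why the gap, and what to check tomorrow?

Your survivors are most likely CAR-NK cells that have acquired CD19 by trogocytosis. That explains why they're small, dim, CAR-dependent and more numerous with more effectors. With so little regrowth, the luciferase figure is probably closer to the truth.

Tonight, overlay their scatter on the CAR-NK population in your existing files. Then tomorrow:

1. Label the targets with CellTrace Violet before mixing, or use GFP if your line carries it. Add CD56 and a viability dye, and count live, label-positive, CD56-negative singlets against beads, regardless of CD19.
2. Examine the CD19-dim events. If they're CD56-positive and lack the target label, they're NK cells. Label-positive, CD56-negative cells are real targets whose CD19 has been stripped or masked.
3. Include targets alone, CAR-NK alone, untransduced co-cultures and a 30-minute CAR co-culture. CD19 appearing on effectors that quickly supports transfer.
4. If the events really are targets, add annexin V in calcium-containing buffer. Shrunken apoptotic cells can lose ATP, and therefore luciferase signal, while still excluding viability dye.

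Wash with 2 mM EDTA before staining to separate conjugates, since the singlet gate would otherwise discard attached targets and inflate killing. Wash the EDTA out before using annexin.

I'd expect the corrected flow result to approach 95%. If a gap remains, sort the disputed cells, then measure their luciferase signal and regrowth.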